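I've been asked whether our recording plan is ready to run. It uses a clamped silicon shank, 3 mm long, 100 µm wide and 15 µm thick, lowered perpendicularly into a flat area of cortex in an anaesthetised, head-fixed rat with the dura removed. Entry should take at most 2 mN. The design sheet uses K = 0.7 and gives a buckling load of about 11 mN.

That figure relies on the tissue keeping the point from moving sideways. If the point were free, the capacity would drop about eightfold to 1.3 mN, and my margin would vanish. On a dorsal root ganglion I would have to design for that, since shanks with a similar margin still buckle there, probably because they slide on the tough, curved sheath or the ganglion turns beneath them.

What would move the tip here? It needs a slope to slide down or a target that can roll away. We are coming straight down on a flat surface, and the brain sits within an immobilised skull. These are the conditions for which the pinned model is ordinarily used.

I'll keep K = 0.7, which leaves about a fivefold margin, and approve the plan with the shank as drawn.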